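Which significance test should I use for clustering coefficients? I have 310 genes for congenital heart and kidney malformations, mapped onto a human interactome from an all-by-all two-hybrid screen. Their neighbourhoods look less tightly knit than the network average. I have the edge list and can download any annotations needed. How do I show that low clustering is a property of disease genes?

Most people would first draw random genes, perhaps with equal degrees. But malformation genes favour certain biological processes, each with its own typical clustering. That survives both degree matching and your systematic screen, and accounting for it can even reverse the result.

Build controls with your list's functional makeup. Use several dozen broad GO process terms, propagated to ancestors, without electronic or physical-interaction evidence. Limit everything to annotated network genes, and bar disease genes, including related ones, from the controls.

Since genes hold several terms, sampling term by term fails. Pick an equally large random set and score it by summing, over terms, the squared difference between its gene count and yours. Try random one-gene replacements, keeping only improvements, until zero or 100,000 tries. Make 1,000 sets independently, checking that scores plateau well below their starting values and that the sets remain diverse.

For each clustering quartile, p is the share of sets at least as extreme. Show unmatched results alongside. Only a difference that persists goes beyond annotated function.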